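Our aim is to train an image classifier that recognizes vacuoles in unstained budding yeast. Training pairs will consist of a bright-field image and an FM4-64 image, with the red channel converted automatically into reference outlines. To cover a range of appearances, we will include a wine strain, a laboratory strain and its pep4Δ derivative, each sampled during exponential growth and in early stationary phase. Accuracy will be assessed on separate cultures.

Chase times will be assigned by growth phase and strain. One staining schedule would leave dye at the surface or in endosomes in the older cells, and the classifier would learn those structures as vacuoles. Test images would share the error.

Exponential samples will receive the ordinary 30-minute chase. Early stationary laboratory wild type will receive about 3 hours, because delivery is much slower at that stage. The pep4Δ derivative is expected to lag further, often with incomplete labelling at 3 hours, so it will be piloted at 3, 4 and 5 hours. The wine strain will have its own time course, since the evidence is qualitative and may not transfer between backgrounds.

Older samples will be pulsed with 2 µM dye for 5 minutes, washed and chased at 30 °C in their own cell-free spent medium. We will score rims and residual surface or punctate signal, accepting the earliest time at which rims reliably match visible vacuoles. Staggered pulses will keep culture ages equal.

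If no chase succeeds, that group will be annotated manually from transmitted light, and its incompletely labelled fraction will be reported.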